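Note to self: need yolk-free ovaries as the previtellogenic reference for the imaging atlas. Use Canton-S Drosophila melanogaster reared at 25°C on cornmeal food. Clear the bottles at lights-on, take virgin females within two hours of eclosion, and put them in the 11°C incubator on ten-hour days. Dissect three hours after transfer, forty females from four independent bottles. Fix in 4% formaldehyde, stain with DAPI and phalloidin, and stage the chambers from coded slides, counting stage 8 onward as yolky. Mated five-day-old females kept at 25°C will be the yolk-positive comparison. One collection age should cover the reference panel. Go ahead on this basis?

A female collected within two hours of eclosion and dissected three hours later is at most about five hours old, and she has spent three of those hours at 11°C. Newly eclosed Drosophila melanogaster have ovaries whose most advanced chambers are still previtellogenic, and yolk uptake gets under way later in the first day at 25°C. The cold should only widen that margin.

How, then, could the slides be well stained, the mated females full of yolk, and the reference still be wrong? The most plausible route is through what the cold treatment is taken to mean. Low temperature and short days are the conditions for reproductive dormancy, but three hours cannot establish that state, and the flies will not experience even one full light cycle. These will be immature ovaries from briefly chilled females. That would matter for a dormancy panel, but the atlas needs only ovaries without yolk, and youth supplies those. Nor is there time for the gradual escape into vitellogenesis that can complicate weeks of cold holding.

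Could an older female slip in? One might survive the clearing by clinging to the food or the wall. However, very young flies are recognizable by their pale cuticle and meconium, and a mature ovary would be conspicuous at dissection. With every specimen staged from coded slides, a stray would not silently define the reference.

Might the stains miss early yolk? Neither DAPI nor phalloidin labels it directly, so the boundary between stages 7 and 8 rests on chamber shape and relative oocyte size. That ambiguity would be troublesome in females old enough to have many chambers making the transition. These females should be short of it, and the five-day-old comparison will show the later stages under the same staining.

Finally, would more ages add anything? They would describe when yolk first appears, which this panel does not need to establish. Forty females from four bottles already cover individual and bottle variation adequately.

Go ahead as written, with the single collection age.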